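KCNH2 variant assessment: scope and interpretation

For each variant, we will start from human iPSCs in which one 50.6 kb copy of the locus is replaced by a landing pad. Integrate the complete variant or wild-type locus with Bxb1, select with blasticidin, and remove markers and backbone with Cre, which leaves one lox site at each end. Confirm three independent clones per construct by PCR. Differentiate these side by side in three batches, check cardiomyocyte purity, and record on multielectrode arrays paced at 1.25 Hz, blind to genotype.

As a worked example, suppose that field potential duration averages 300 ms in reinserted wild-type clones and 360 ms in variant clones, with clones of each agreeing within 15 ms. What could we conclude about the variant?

My first question is whether the engineering could itself lengthen the field potential. A residual lox site might disturb KCNH2 regulation, and selection and cloning can change how cells behave. But the wild-type comparator has been through the same replacement and carries the same scars, so any shared effect is already in the 300 ms baseline. Chance clonal changes would have to add about 60 ms consistently to one genotype across independent clones, when the spread within each is only 15 ms. I find that unlikely.

I also consider beating rate and cell composition, since both affect duration. Pacing gives both groups an 800 ms cycle, comfortably longer than either field potential, while parallel differentiations and purity checks leave little room for a culture difference this large.

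I would conclude that the variant, in the heterozygous state, prolongs field potential duration by about 60 ms, or 20%, relative to reinserted wild type in this background at 1.25 Hz. That is good functional evidence of delayed repolarisation, consistent with reduced hERG current and a long QT type 2 effect. It supports pathogenicity, although it does not distinguish a trafficking defect from altered gating or expression, or predict a carrier's clinical severity.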